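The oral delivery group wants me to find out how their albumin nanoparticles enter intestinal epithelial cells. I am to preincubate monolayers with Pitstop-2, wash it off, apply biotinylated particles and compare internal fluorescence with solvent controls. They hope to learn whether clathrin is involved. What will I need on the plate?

I'll need surface staining and nuclear counts, since less inside could simply mean less attached. Inhibitor pretreatment can dim the surface signal of DNA nanostructures on endothelial cells, though I can't assume any direction for albumin on gut cells. I'll check both signals against their solvent controls, per cell and per area, and ease the treatment if cells detach or shrink. Healthy cells with undiminished surface signal need no correction. If it drops, matching it with fewer particles on controls is worth trying first, and I'll count only the remaining uptake deficit as impaired entry.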